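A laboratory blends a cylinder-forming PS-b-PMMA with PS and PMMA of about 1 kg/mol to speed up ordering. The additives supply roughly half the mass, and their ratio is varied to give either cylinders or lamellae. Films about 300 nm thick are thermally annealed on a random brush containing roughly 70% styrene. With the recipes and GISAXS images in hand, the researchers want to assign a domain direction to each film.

The usual approach borrows neutral brush compositions from neat copolymers, about 70% styrene for cylinders and 55–60% for lamellae. For these blends, it can get both assignments backward.

Question 1: Why can the additives change the answer?

Chain ends favor a hard wall, so very short chains probably accumulate there. For each orientation, ask which homopolymer loses access to the substrate, how plentiful it is, and whether the brush makes up for that loss. Quicker ordering does not itself make domains stand.

Question 2: What follows for each morphology?

Cylinders should be horizontal, because contact between PS and the brush offsets the exclusion of PMMA. Lamellae should be mostly vertical, even across the full thickness, because flat ones would exclude much more PMMA homopolymer.

Question 3: What would establish those assignments?

Trace the primary peak q* from lightly blended films. Horizontal cylinders give a dominant in-plane peak near 0.866q*, while vertical lamellae give integer multiples of q* with no ring. Add cross-sectional microscopy, since support for this prediction covers only one copolymer, brush and thickness.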